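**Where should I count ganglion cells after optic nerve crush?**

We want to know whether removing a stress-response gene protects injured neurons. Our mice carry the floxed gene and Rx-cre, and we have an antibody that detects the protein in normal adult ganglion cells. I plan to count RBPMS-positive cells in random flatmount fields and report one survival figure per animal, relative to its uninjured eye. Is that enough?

**Best answer**

Keep track of where each field lies. Rx-cre deletion can be complete nasally and mosaic over the rest of the retina. Neurons that kept the gene should die much as control neurons do, so pooling fields dilutes any cell-autonomous protection. Where only half have recombined, expect about half the benefit.

Put an orientation mark on each eye before enucleation, and note which side of the head it came from. Stain uninjured mutant flatmounts for your protein to locate full deletion. The nasal pattern is only a qualitative observation from one colony, so let your own staining define the region before you see survival counts.

Then count a central and a peripheral field in every quadrant. If nasal deletion is confirmed, make nasal survival your main outcome, using matching locations in uninjured eyes and control mice. List the other quadrants separately.

Finally, co-stain survivors for the protein, checking that injured controls still express it. Positive survivors escaped recombination. If deletion protects, negative cells should become more common among survivors in the mosaic areas.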